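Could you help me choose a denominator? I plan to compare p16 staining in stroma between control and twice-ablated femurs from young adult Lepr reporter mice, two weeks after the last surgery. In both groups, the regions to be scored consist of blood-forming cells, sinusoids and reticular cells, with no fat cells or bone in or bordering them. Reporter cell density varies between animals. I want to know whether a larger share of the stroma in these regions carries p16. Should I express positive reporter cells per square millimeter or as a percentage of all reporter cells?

The usual approach is to pool all reporter cells, and its weakness is that the reporter records ancestry. Adipocytes and osteoblasts inherit it too. Where repeated injury has filled the scored marrow with fat, adipocytes can carry most of the p16 signal and make a pooled increase look stromal.

Your regions contain neither fat cells nor bone, so the pooled count does represent stroma. You can count in the ordinary way.

Choose the percentage. A count per square millimeter would rise wherever reporter cells were more crowded, even if the share carrying p16 stayed the same. Image both groups with identical settings, fix the positivity threshold using a negative staining control, and score with the group labels hidden. For each mouse, divide the p16-positive reporter cells by all reporter cells in the scored regions, then compare groups with the mouse as the replicate.

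You would need an agreeing arrest or DNA damage marker to call the cells senescent. For your present question, use the pooled percentage and report any rise as increased stromal p16 in those regions.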